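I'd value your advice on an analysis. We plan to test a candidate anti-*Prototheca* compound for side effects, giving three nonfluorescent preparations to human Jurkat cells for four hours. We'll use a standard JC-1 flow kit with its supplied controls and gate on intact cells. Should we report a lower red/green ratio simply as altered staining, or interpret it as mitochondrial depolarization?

You are proposing to infer a physiological direction from an indirect signal. That can fail when the rule for reading the signal comes from cells unlike those being measured. In *Prototheca wickerhamii*, for example, the uncoupler CCCP can push the JC-1 ratio upward, for reasons nobody has established, so a rise there needn't mean hyperpolarization.

However, the alga is only your compound's intended target. The cells in your tubes are Jurkat cells, a standard system for this assay. Their polarized mitochondria concentrate the dye into red aggregates, and loss of potential shifts the signal toward green.

Take your second option. Follow the kit as written, divide each background-corrected ratio by the vehicle's, and report a reproducible decrease as depolarization.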